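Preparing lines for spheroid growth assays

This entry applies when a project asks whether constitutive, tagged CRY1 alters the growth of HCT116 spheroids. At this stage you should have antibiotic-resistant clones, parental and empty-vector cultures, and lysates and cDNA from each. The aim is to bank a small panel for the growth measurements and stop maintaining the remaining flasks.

1. Retain every clone showing full-length tagged protein, and never discard a flask for low total CRY1. The repressor reduces its own synthesis and that of the PER proteins shielding it from degradation, so useful clones may fall below parental abundance.
2. Record the tagged band, the endogenous band and their sum. A fading endogenous band suggests activity. A lower sum is sparsely documented and is not a requirement.
3. Assay DBP in all retained clones by 2^(−ΔΔCt), because target repression decides acceptance. Use a nonglycolytic reference, since CRY can suppress glycolytic genes.
4. Match culture formats between clones and controls, because suspension alone can lower CRY1.
5. Look for decreased PER1 and PER2 and increased BMAL1, which corroborate the response.
6. Where protein is low, check total CRY1 mRNA and the antibody's epitope, to exclude silencing or masking by the tag.
7. Bank several independent clones whose repression reproducibly exceeds control variation, since one could be an oddity. Ignore spheroid size when choosing, because selecting on it would bias the growth result.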